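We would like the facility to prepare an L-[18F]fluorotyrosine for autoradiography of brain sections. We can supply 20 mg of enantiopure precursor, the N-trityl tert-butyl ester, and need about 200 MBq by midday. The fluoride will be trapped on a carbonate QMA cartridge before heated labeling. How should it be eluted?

Any energetic step can alter more of a molecule than intended and create convincing impostors. An electrospray source, for example, can make one-sugar surfactants register as two-sugar ones, probably by transferring sugar.

The corresponding risk here is the D enantiomer, which probably needs base to reach the alpha proton. N-Boc methyl esters racemize almost completely, even with tosylate, whose eluate is basic after a water rinse and more so after bicarbonate conditioning. Your precursor, however, has the protection that withstands this labeling, probably because its bulk shields the proton. Tyrosine-type N-trityl tert-butyl esters retain over 99% enantiomeric excess even with hydroxide. We will therefore use our usual hydroxide elution, followed by routine drying, labeling and quality control.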